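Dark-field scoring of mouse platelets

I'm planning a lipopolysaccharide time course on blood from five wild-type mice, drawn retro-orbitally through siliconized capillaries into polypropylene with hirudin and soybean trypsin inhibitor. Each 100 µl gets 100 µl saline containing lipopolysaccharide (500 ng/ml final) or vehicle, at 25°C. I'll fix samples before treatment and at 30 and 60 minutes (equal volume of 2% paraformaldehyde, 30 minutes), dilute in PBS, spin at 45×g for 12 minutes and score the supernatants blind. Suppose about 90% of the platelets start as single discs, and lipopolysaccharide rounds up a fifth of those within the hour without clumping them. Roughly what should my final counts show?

Rounding a fifth of the starting 90% moves 18 platelets in every hundred out of the disc category, so the question is whether those 18 reach your microscope as reliably as the rest.

During incubation, activated platelets could stick to the tube or to leukocytes and vanish from the count. However, polypropylene is a fairly poor adhesive surface in blood, your inhibitors suppress thrombin and contact activation, and platelets outnumber leukocytes by roughly a hundred to one or more. Hiding even half of the rounded cells would take around ten on every leukocyte, which is hard to square with a response that involves no clumping. Fixation in 1% final paraformaldehyde then preserves their shapes before dilution and spinning.

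The spin could also select what you see, since you score only the supernatant. It removes red cells and large aggregates, and would mislead you if lipopolysaccharide caused clumping. A single platelet, though, settles only a few millimetres in 12 minutes at 45×g, as a rough estimate. Rounding changes its volume and density little and its drag only modestly, so in a column a few centimetres tall, recovery of discs and spheres should differ by just a few percent. That would shift your final proportions by about a percentage point at most.

You should therefore see about 90% single discs before treatment and about 72% at 60 minutes with lipopolysaccharide. The other 28% or so will comprise 18% newly rounded platelets plus the original 10%, with no increase in aggregates. Vehicle samples should stay near 90%, allowing for slight drift on standing, and total platelet recovery should be similar in both arms. The 30-minute value will probably lie between 72% and 90%, depending on how quickly the response develops.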